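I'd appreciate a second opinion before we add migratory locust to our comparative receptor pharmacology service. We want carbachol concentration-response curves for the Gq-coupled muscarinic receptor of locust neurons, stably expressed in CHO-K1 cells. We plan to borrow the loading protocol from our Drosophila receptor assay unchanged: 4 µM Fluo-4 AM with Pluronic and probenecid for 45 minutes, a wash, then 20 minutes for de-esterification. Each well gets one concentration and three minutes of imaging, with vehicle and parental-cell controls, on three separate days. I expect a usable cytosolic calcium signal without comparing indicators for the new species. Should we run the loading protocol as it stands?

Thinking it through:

What does Fluo-4 AM loading depend on? The ester must cross the membrane, cellular esterases must cleave it, and the free dye must stay in the cytosol. Those steps can differ between species, so I would hesitate over actual locust neurons. But which cell is being loaded here? It is CHO-K1, a routine host for this dye. The locust contributes only a receptor, and I see no reason for that to alter esterase activity or retention. Probenecid already addresses dye export.

Could the receptor fail to signal in a hamster cell? Poor surface expression or coupling is possible. Still, insect Gq-coupled receptors generally engage mammalian Gq, and a different indicator wouldn't repair that failure anyway.

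Could carbachol act on something else? CHO-K1 cells have little or no native muscarinic response, and they lack the nicotinic signalling that would complicate work in neurons. The parental cells will expose any background. Vehicle wells cover addition artefacts.

Does the format distort the curve? One concentration per well avoids cumulative desensitization and store depletion. Three minutes should comfortably capture a Gq calcium peak. Large responses can approach dye saturation, and receptor abundance affects apparent potency, but both apply equally to your Drosophila assay. Neither gives me a reason to change loading.

I am fairly confident you will get a usable cytosolic signal. Run the loading protocol as it stands, without comparing indicators.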